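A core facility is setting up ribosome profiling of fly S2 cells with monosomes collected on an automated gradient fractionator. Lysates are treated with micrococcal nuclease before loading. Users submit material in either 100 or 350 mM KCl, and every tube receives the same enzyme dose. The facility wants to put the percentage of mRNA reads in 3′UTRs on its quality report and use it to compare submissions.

Standardize salt and digestion before comparing this percentage. It equals surviving 3′UTR footprints divided by all surviving mRNA footprints. Salt leaves the numerator's fragments largely in place, whereas nuclease removes them faster than coding fragments. Heavier digestion therefore shrinks the ratio. If salt slows cutting, as seems plausible, a fixed dose leaves a larger ratio at 350 than at 100 mM, even from identical cells. Not every laboratory sees this, and gradient evidence is thin, so titrate the enzyme on divided lysate at both salts before setting any threshold.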